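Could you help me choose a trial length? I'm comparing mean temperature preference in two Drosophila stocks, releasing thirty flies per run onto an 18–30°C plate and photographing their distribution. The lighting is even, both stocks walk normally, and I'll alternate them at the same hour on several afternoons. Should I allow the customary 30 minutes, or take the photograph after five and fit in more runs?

Poor walkers can get stranded at the cold end, but both your stocks move normally.

A long, conventional wait does invite trimming, since it limits how much can be measured before a daily rhythm shifts the answer. With flies tested singly, trimming works: they settle in about three minutes, so waiting 10–20 adds little and pushes later flies into hours when they prefer more warmth.

That shortcut is only known to work for flies tested alone, however, and you release thirty together. Quick settling by individuals doesn't establish how soon a crowd reaches its final distribution, and the customary 20–30 minutes belongs to precisely your kind of assay. Allow the full 30 minutes, take your photograph, and alternate the stocks as planned.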